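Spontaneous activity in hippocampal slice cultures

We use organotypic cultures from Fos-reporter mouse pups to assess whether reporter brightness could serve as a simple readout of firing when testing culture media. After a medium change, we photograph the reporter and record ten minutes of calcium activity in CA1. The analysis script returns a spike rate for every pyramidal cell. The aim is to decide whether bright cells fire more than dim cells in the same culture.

1. Do not reject the reporter because the script returns equal rates. In slices, Fos-induced CA1 pyramidal cells yield smaller transients per spike, so a single script probably undercounts them. A tie may conceal faster or differently patterned firing.
2. Patch adjacent bright and dim cells in sister cultures, and image counted spikes and bursts evoked in current clamp. This is the essential step, because evidence for the effect is limited and cultures may behave differently.
3. Compare response peaks and areas at each count. Similar decay and intrinsic electrical behaviour do not establish similar signal per spike.
4. Divide the bright cells' integrated ΔF/F per spike by that of the dim cells to obtain g, since there is no established value to borrow.
5. If summation is roughly linear, calculate relative firing as the bright-to-dim ratio of integrated ΔF/F per second divided by g. Estimate uncertainty across donor animals, giving a range if g shifts with burst size.
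6. Test the script on these traces at normal recording noise, because its threshold may discard more spikes from bright cells.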